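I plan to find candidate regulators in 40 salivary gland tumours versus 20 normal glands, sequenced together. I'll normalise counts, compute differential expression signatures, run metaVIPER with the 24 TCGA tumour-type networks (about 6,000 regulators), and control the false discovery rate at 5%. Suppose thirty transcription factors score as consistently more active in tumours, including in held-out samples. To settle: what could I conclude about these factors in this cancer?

The thirty factors are credible candidate regulators of the tumour state. Their target programmes are reproducibly more active in these tumours than in normal salivary gland, which is a sound basis for prioritising them for functional work.

None of the 24 networks comes from salivary gland, and a factor's targets do vary between tissues. For that to overturn the list, the borrowed target sets would have to give strong false signals across many of the factors. A poorly matched set usually behaves differently: its genes scatter through the signature and give a score near zero. MetaVIPER combines evidence across networks, giving more weight to those with strong enrichment, so uninformative networks contribute little. Each factor needs only a reasonably matched target set somewhere in the collection, not a matching tissue for the whole network. Many regulatory programmes are shared among epithelia, and TCGA includes glandular cancers such as breast, prostate and pancreas, as well as head and neck tumours.

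The main cost of borrowing networks is therefore missed regulators, particularly those whose targets are peculiar to salivary tissue. Absence from the list says little, but this gives no good reason to discount the factors that score strongly and consistently.

Forty tumours and twenty normal glands provide a well-supported signature, and sequencing them together limits batch differences. A 5% false discovery rate implies roughly one or two chance hits among thirty, and recurrence in held-out samples shows that the result is not particular to the discovery set.

Report them as transcription factors with higher inferred activity in tumour tissue than in normal gland. Whether the cancer depends on them is the next question. Rank them by effect size and consistency, confirm the leading ones in tumour cells by staining, and test those by knockdown in a salivary tumour model.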